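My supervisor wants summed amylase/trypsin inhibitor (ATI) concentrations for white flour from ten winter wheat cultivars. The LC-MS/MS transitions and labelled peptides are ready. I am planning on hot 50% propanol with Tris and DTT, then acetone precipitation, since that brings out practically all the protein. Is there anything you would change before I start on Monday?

I would switch to ammonium bicarbonate, which should yield more ATI even though it dissolves less protein. The propanol route tends to lose part of the salt-soluble 0.19, 0.53 and WASI, and it offers no real CM-type advantage. Use two half-hour, room-temperature extractions of 50 mg flour, each with 0.5 mL of 50 mM buffer at pH 7.8. Combine and dry the supernatants before your usual spiking, reduction, alkylation and digestion. Experience differs among laboratories, so spend Monday preparing replicates of three cultivars both ways, then compare each inhibitor.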